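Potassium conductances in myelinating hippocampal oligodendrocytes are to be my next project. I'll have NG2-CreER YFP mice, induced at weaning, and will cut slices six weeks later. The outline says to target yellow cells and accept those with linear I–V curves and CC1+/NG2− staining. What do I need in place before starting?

I should add biocytin fills and a myelin basic protein (MBP) stain, and require MBP+ sheaths before writing "myelinating." In the cortex of one NG2-lineage GCaMP3 line, fluorescence-picked cells meeting my criteria lack MBP even three months after induction. YFP in hippocampus may behave differently, but I have to stage my own cells to know. I'll accept negatives only where myelin at equal depth stains. Until sheaths are confirmed, I'll file these conductances under putative differentiating oligodendrocytes, selected by live YFP fluorescence.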